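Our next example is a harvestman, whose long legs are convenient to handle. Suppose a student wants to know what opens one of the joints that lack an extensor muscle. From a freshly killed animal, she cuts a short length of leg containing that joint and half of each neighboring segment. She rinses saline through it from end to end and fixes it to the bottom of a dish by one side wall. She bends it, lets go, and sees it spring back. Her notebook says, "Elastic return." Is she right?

Ask what could have stored the work she did in bending it. In an arthropod leg, there are two possibilities to consider. She might have deformed a spring at the joint, or she might have pressurized trapped fluid. The second can happen even after a leg leaves the body. If the basal segment narrows enough to retain hemolymph, bending raises the pressure inside, and that pressure opens the joint on release.

Now look at what is in her dish. The basal segment is gone, and saline passes straight through the piece. Mounting it by the side has left both ends clear. When she bends it, the displaced liquid simply runs out, and no pressure remains to straighten anything.

So yes, her reading is sound, and she can carry on filming and timing the return. She should report that the joint's own tissues can extend it elastically. That is a statement about this joint in this species, and a walking animal might also get help from body pressure or from pushing against the ground.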